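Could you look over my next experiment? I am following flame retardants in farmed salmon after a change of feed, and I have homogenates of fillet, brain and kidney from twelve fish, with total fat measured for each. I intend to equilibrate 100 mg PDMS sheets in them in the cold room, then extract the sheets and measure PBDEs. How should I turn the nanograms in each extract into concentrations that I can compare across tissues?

Most people divide nanograms by sheet mass, but that counts PBDEs in absorbed fat as though they were dissolved in silicone. Your total fat figures cannot repair this, because uptake depends on the tissue without following its fat content. In marine mammals, the working expectation is about 0.3% weight gain in brain and twice that in the leaner kidney. That guide is tentative and may not transfer to salmon, so allow for twofold differences or more and measure your own.

Weigh every clean, dry sheet on a microbalance to get m. Keep PBDE depletion below 5% by using ample tissue. After exposure, wipe the sheet, give it a quick water rinse, dry it and weigh it again before extraction. Its gain divided by m is f.

Convert its blank-corrected amount A using C = A/[m(1 + Kf)], where K is that PBDE's lipid/PDMS partition coefficient, or roughly 23 if unavailable. Never reuse a fillet value of f for another tissue.

Run blanks and replicates, since you may be weighing just 0.3 mg of gain, and verify equilibrium with two thicknesses. Finally, compare tissues within each fish, showing both raw and corrected results.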